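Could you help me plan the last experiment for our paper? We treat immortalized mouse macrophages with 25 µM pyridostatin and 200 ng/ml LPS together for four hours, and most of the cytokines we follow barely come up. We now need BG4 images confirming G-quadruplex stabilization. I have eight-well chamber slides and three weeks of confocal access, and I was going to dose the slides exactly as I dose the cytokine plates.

Build the figure around two chambers that contain no LPS, one with vehicle and one with 25 µM pyridostatin for four hours. Your usual dosing can remove essentially all of the drug's BG4 increase despite blocking cytokine induction, so it could give you a misleading negative.

1. Confirm viability with both agents present, because LPS makes pyridostatin less well tolerated. Avoid raising the dose to chase a brighter stain.
2. Prepare the main pair on three separate occasions, and image with fixed settings.
3. Average the per-nucleus intensities and express each treated sample relative to its own vehicle. A reproducible value above one supports stabilization.
4. Use spare chambers for LPS alone and the combination, reading them only alongside the main pair.
5. If the paper needs elevated signal in activated cells, apply pyridostatin four hours ahead of LPS. Include a vehicle pretreatment, and repeat the cytokine measurements on that schedule.

These timing effects rest on one cell line, so your spare chambers are a useful check. In the manuscript, claim stabilization at this dose without claiming that the images prove the cytokine mechanism.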